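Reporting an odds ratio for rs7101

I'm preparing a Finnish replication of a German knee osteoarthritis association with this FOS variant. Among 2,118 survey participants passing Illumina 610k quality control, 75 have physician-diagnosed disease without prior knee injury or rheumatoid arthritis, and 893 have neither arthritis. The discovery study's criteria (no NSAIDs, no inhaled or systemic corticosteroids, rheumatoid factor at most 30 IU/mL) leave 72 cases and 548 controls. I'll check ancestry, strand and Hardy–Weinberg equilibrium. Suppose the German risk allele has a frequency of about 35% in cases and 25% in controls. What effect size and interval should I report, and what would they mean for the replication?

An allelic odds ratio compares the odds of carrying the risk allele on case and control chromosomes, and its precision depends mostly on the smallest allele count. Your 72 cases supply 144 alleles, about 50 risk and 94 other, while 548 controls supply 1,096, about 274 and 822. These counts give an odds ratio of 1.60, with a standard error on the log scale of √(1/50 + 1/94 + 1/274 + 1/822), or about 0.19.

The exclusions remove 39% of controls but only 4% of cases, which could matter if the allele strongly predicted medication use or rheumatoid factor. To create the whole difference, however, the 345 excluded controls would need an allele frequency of about 51%, against 25% in those retained. That is implausible for a common variant and such mixed reasons for exclusion, so keep the criteria that match the discovery study.

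Report a per-allele odds ratio of about 1.6, with a 95% confidence interval of roughly 1.1 to 2.3 and a two-sided P of about 0.01. Take the final figures from the actual genotypes, using additive logistic regression with your prespecified covariates, such as age, sex and ancestry components.

Provided your planned checks pass, this replicates the German association, since a single prespecified variant shows a significant effect in the same direction and needs no genome-wide threshold. With 72 cases, its size remains imprecise, ranging from a slight increase to more than doubled odds per allele.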